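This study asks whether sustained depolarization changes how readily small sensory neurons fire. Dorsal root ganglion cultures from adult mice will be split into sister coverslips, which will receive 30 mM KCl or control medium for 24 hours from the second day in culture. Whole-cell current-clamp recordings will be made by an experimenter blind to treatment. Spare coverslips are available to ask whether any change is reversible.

**Primary outcomes.** We will compare ramp rheobase, the smallest ramp peak evoking a spike, and the fraction of cells firing to ramps. Step rheobase is secondary, because abrupt current can outrun sodium channel inactivation and fire even a weakened cell.

**Acquisition.** Within an hour of washout, every cell will be held at −60 mV and given 1 s ramps, increasing by 10 pA until firing is reliable or the peak reaches 1 nA. Pilot controls must mostly fire below that ceiling. We will then find rheobase with 1 s steps in 10 pA increments and count spikes at one, two, three and four times that current, since differences may emerge only at the top.

**Statistics.** Responding fractions will be compared by Fisher's exact test. Nonresponders will enter the rheobase comparison censored at 1 nA, because excluding them removes the least excitable cells. A comparison among responders alone will follow.

**Checks.** Ramp nonresponders must still spike to steps. Reversal will be assessed after 24 hours in normal medium against controls of equal culture age.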